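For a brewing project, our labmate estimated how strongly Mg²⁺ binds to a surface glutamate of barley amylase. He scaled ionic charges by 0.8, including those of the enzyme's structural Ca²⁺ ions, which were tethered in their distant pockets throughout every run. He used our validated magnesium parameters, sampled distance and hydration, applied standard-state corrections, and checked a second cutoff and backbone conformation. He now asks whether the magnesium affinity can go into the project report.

It can go in as calculated. Scaling both metals by 0.8 becomes misleading when their carboxylate affinities are compared, because calcium may come out too weak and make magnesium look preferred. His calcium ions stay tethered far from the glutamate. They neither compete for it nor leave their own pockets, so their binding strength never enters his estimate. The factor is reasonable for the magnesium interaction he sampled, and he has made the normal checks. He should report the standard binding free energy with its uncertainty, cutoff and restraints.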